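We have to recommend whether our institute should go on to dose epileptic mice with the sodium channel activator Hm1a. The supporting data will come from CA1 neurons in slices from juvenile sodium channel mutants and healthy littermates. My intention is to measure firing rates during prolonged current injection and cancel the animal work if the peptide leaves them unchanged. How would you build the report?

That rule could discard an active compound, since prolonged injections can miss Hm1a. Calibrate a synaptic stimulus to 50% firing, freeze it, and add peptide. Measure threshold with brief somatic pulses too, which catches responses the synaptic assay overlooks in Scn1a A1783V pyramidal cells.

Should both differ from vehicle, you can safely write, "Hm1a increased spike probability, most plausibly helped by the lowered threshold." Claiming a dendritic mechanism, or an effect arising entirely within the recorded neuron, would overreach.

Hold the dosing recommendation until you have both measurements.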